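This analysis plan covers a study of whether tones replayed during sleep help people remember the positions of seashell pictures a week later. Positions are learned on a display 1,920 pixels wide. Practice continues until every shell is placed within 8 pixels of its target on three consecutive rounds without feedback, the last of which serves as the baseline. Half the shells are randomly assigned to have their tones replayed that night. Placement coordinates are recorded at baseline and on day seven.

The primary outcome will be the Euclidean distance between each day-seven placement and its studied position.

We considered measuring from participants' own baseline placements instead. That matters when a generous pass mark leaves sizable, lasting offsets, because a cue may preserve a mistaken position in ways that distance from the target fails to register. Here every baseline placement lies within 8 pixels of its target. The two distances can therefore differ by no more than 8 pixels for any shell, which is slight beside the scatter expected after a week. There is no substantial offset to preserve, and conventional scoring answers the question.

For each shell, forgetting will be day-seven error minus baseline error. We will average this separately over each participant's cued and uncued shells and compare the averages with a two-sided paired t-test at an alpha of 0.05. Less forgetting of cued shells will be read as a benefit of replay. We will report both condition means, their difference and its 95% confidence interval.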